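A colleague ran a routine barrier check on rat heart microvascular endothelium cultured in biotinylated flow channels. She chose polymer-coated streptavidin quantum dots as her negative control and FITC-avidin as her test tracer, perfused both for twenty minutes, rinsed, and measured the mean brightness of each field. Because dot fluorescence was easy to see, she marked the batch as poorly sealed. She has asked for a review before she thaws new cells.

Keep the batch for now. The negative control assumes that dots and avidin face the same junctional sieve, and size predicts permeability only when that is true. These dots appear to cross through cell bodies, using much more of the surface. At baseline their apparent permeability can be around four times that of avidin and over ten times that of a 300 kDa protein. Visible dot signal therefore does not establish a poor seal.

Repeat the check so that it shows route as well as rate, adding phycoerythrin-NeutrAvidin as the large junctional probe.

1. Use channels without cells to verify that brightness is proportional to concentration and that the coating can bind far more tracer than a run delivers.
2. Perfuse the monolayers with about 0.1 µM tracer in 1% albumin, and record the luminal intensity I₀.
3. Image the captured signal I at two-minute intervals for about twenty minutes, briefly washing out free tracer before each image.
4. Fit the slope, which gives flux because capture is cumulative. Compute P = (dI/dt)(V/A)/I₀, taking V/A = ab/[2(a+b)] for width a and height b. Both intensities must represent tracer amounts in the same segment.
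5. Finish with 10 nM platelet-activating factor, since resting protein deposits are faint, and overlay the deposits on cell outlines and nuclei. Expect avidin along junctions, the large protein at three-cell corners, and dots across cell bodies with nuclei spared.
6. Confirm capture with a biotin-free control or by removing the cells. Dots lodged in thin cytoplasm also spare nuclei, so their permeability remains apparent until then.
7. Stain the glycocalyx with lectin, because losing it may raise dot flux severalfold with little change for avidin.

Base the verdict on the two proteins. The expected dot behavior comes from one cell type and formulation without convective flow across the wall, so her own overlays should decide whether it applies here.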